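A signal that tops out before the process behind it does can hide a large decline in that process.

Bacterial sensor kinases, which relay signals by transferring phosphate, are often assessed through a light-producing reporter. Mutants with much reduced activity can control the light normally, because the activity left over is sufficient for a complete response.

Similarly, medium from tumour cells can stimulate blood vessel cells at full strength even after one secreted factor is largely removed. Leftover factor and other signals probably saturate the recipients, so the contribution emerges only on dilution.

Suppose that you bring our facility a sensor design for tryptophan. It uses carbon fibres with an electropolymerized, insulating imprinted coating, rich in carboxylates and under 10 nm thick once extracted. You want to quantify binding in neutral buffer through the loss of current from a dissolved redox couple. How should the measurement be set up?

We would first ask what limits that current. If diffusion sets the pace, electron transfer can slow considerably without showing. Electron transfer then stands where kinase activity or secreted factor stood, and binding could reduce it unnoticed, leading you to abandon a working design. Unlike medium, the probe cannot usefully be diluted, since supply and reaction fall together.

Instead, select a probe that your extracted coating still holds back. Thin poly(indole-3-acetic acid) stops ferrocenedimethanol, hexaammineruthenium and ferricyanide when freshly grown, but after extraction only ferricyanide usefully reports binding. Evidence beyond that polymer is lacking, so begin with 10 mM ferricyanide at pH 7.4 and test the others alongside. Measure imprinted and non-imprinted fibres before coating, after coating, after extraction and after rebinding. A suitable probe should recover only partly on extraction, then lose a clearly larger fraction of its current on imprinted fibres.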